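Can a marker dismantle the thing it is supposed to help us see? Cell biologists locate a certain membrane lipid with fluorescent proteins that stick to it. But the cell needs that lipid to supply its recycling centre, and once the markers occupy it, the centre scatters. Cargo still exits normally, so little seems amiss.

Microbiologists have a comparable difficulty with a sensor for a bacterial messenger molecule. It behaves well in culture, yet inside squid it disrupts the clustering of one strain, perhaps through excessive production of the sensor. What unites these cases is that a measuring tool is also an unacknowledged treatment.

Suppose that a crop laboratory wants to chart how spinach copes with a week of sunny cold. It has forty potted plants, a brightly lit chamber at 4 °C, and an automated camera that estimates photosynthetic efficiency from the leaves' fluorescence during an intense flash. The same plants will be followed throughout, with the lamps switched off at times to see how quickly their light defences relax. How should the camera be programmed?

This tool also works by interfering, so its effects could pass for the organism's own. Where the marker occupies a lipid, the flash briefly fills the leaf's electron carriers. Repeated often in the cold, that might do damage faster than the leaf repairs it, and spinach would be judged less hardy than it is.

In the laboratory plant Arabidopsis, flashing more often than hourly under these conditions can cause substantial inhibition, despite adding under 1% to the day's light. The evidence is informal, so for spinach it is grounds for a check. Begin with readings 60 minutes apart and dark spells of about two minutes, as longer ones may bring their own stress. Measure a second group only before dawn, and compare the groups' efficiency at that hour each day. If the regularly flashed plants trail, flash them less often.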